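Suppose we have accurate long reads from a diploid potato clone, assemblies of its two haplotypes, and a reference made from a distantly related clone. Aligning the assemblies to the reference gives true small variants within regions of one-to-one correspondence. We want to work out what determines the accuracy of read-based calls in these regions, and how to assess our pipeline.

Every read originates in sequence the reference either contains or lacks. Mapping quality compares only available placements, so the latter kind can confidently occupy trusted repeats. Their mismatches become false variants, which depth reinforces. Precision P falls, dragging down F1 = 2PR/(P+R) despite high recall R, potentially further than polyploidy would.

It follows that removing those reads should restore precision. Simulate 10× and 30× reads from the haplotypes, select those originating mostly in one-to-one regions, and compare calls with the unselected full set.

Better repeat matching cannot supply missing sequence. Expect Winnowmap2 to underperform minimap2 here despite tying in humans, but measure both, since support is sparse.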